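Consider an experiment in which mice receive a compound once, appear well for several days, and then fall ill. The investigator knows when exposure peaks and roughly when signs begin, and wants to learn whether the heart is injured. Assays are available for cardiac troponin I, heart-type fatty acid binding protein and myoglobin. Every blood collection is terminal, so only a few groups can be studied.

Start with what sets a marker's concentration, C:

dC/dt = R(t) − kC.

Here R(t) is the release rate per unit volume and k is the clearance constant. Until damage begins, which may take hours, C stays at baseline. While leakage continues, C tends toward R/k, so even a rapidly cleared marker can stay high for a day or more. When leakage stops, C falls whether or not the heart has healed.

Visible illness appears nowhere in this equation and can lag release by about two days. Samples at peak exposure and at first illness can therefore fall on either side of the whole rise. The design follows from this.

1. Establish from pilot observations how long the mice look normal, and search within that interval.
2. Sample at about 24 and 48 hours, adding 6–8 hours if possible. Troponin may fall after 36 hours or remain high at 48, and this pair covers both patterns. Advance the 24-hour sample if it approaches the onset of signs.
3. Check the timing in your model, because labs disagree and these hours derive from one protein agent. If animals and humane endpoints allow, test 2, 6, 12, 24, 36, 48 and 72 hours, then select the first clear rise and a later elevated point. Use 1–3 hours for suspected rapid injury and later times for cumulative toxicity.
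4. Sample during illness only once the quiet interval is covered. Markers sometimes remain high then, but normal values cannot exclude damage.
5. Compare with identically bled, time-matched vehicle controls, avoiding cardiac puncture. Seek agreement among markers and favor troponin, since skeletal muscle contributes to R for the others.
6. Preserve heart in glutaraldehyde for electron microscopy, including hearts from animals euthanized for illness. Light microscopy and day-one echocardiography can miss injury, so they neither make up for mistimed bleeds nor outweigh raised troponin.

Because C reflects only recent release, report any negative result with the times to which it applies.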